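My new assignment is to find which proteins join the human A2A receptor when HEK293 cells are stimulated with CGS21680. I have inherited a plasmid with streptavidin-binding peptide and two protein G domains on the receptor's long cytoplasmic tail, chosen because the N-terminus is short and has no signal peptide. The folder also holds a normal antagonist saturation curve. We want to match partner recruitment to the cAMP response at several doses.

That binding curve cannot vouch for signalling. This cassette on the tail can cost roughly twentyfold in agonist potency, probably through poorer Gs coupling, with antagonist affinity untouched. The short N-terminus tolerates it, so I will rebuild in the order protein G domains, TEV site, streptavidin-binding peptide, receptor and native stop.

Before purifying, I will run full CGS21680 cAMP curves on about three clones against untagged lines of similar Bmax, since spare receptors or one saturating dose could hide a defect. I need EC50(tagged)/EC50(untagged) near one, within clonal variation, and comparable maxima.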